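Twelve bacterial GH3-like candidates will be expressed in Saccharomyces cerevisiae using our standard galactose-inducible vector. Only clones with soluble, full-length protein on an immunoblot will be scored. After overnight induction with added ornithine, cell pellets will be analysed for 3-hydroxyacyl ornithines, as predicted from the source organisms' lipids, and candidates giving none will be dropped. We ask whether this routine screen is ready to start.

Most reviewers would question whether bacterial genes express well in yeast, but the immunoblot requirement deals with that. My concern is that candidates will be eliminated on a reaction whose ingredients nobody has confirmed. An organism manages its metabolites for its own needs, and may keep a foreign enzyme's substrate at too low a level to support detectable turnover.

These proteins are expected to need free fatty acid, and the proposal further requires yeast to offer a hydroxylated one. In living E. coli, an active member of this family can produce nothing detectable, probably through lack of free acid. I can't say that yeast behaves alike, but if it does, good candidates will be dropped and never revisited. The narrow product search adds to that risk.

The screen should be revised to begin with crude lysates. Combine 100 µL of extract with ornithine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed fatty acid in 200 µL of Tris at pH 8, and incubate for 30–60 minutes at 30°C. These conditions come from one enzyme in bacterial extract, so include empty-vector and no-ATP controls. Comparing any hits with their cell pellets should reveal whether intact yeast conceals activity. Above all, test palmitate separately from the predicted 3-hydroxy acid, and search for both products, because the acid implied by the mature lipid can give by far the weaker signal.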